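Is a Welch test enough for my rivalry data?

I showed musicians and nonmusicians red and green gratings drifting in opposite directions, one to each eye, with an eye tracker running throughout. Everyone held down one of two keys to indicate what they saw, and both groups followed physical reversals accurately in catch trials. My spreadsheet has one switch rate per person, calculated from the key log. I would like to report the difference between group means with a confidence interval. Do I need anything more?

Your plan is fine. The thing to check with a setup like yours is where the counts came from.

When software infers switches from optokinetic nystagmus, it can add a steady trickle of false events while missing a share of real ones. Slow switchers then read too high, fast switchers read too low, and the group difference probably shrinks. That would call for calibrating the software before interpreting the size of the effect.

Your rates come from the key log, however. No eye movement detector contributed to them, so there is no detector error to undo. The catch trials also give you reasonable assurance that both groups could do the reporting task.

Go ahead and plot the individual rates, looking for strong skew or outliers. Then run the Welch test with one value per person. The interval is the difference in means plus or minus the critical t times √(s1²/n1 + s2²/n2), where s and n are each group's standard deviation and size. Describe the outcome as a difference in reported switch rate.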